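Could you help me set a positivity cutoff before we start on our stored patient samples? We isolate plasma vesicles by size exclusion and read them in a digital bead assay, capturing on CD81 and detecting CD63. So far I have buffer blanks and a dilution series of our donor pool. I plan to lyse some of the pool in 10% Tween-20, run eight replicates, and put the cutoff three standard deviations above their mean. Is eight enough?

Change the negative material before deciding on replicates. Tween-20 at up to 15% can lift this signal as much as nearly threefold, probably because each vesicle breaks into several pieces that still bear CD81 and CD63. Your cutoff could land above the intact pool, making ordinary patients look negative. Extended sonication is the better-supported choice.

1. Divide the pool into matched aliquots, adding no detergent.
2. Sonicate them for 0, 5, 10, 20 and 30 minutes, with cooling.
3. Assay equal inputs beside a blank. From average enzymes per bead, calculate the fraction remaining as (treated − blank)/(untreated − blank).
4. Adopt the shortest time at which the signal settles near the blank. Expect about 20 minutes.
5. If you can, measure CD81 and CD63 individually, since damaged epitopes would also lower the reading.
6. Prepare your negative replicates this way across several runs, then calculate the cutoff.

The evidence for this behavior is narrow, so include one Tween-20 aliquot in the first run to see how your own pool responds.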